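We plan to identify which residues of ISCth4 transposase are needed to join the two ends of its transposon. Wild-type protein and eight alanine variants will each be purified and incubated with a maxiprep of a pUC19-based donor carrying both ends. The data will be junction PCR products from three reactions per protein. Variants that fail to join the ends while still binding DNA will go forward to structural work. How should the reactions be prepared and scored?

The donor will be linearized before any protein is added. Wild-type ISCth4 transposase joins ends detectably on linear donor but not on the same plasmid when supercoiled, so uncut maxiprep DNA could make all nine proteins look defective. Whether cutting helps by releasing supercoils or by opening the circle is unsettled, but the step works in either case.

We will cut one batch at a unique site clear of the ends, flanks and amplicon. Each 100 μl reaction will contain 500 ng of this DNA, 500 nM protein and 5 mM magnesium acetate, and run for 18 hours at 37°C. Negative controls will pair wild type with linear one-end donor, and inactive enzyme with linear two-end donor.

We will amplify 5 μl of stopped reaction for 35 cycles with outward-facing primers. A positive score requires a band matching both primer-to-end distances plus a short spacer, followed by sequencing of about two dozen clones to find junctions with flank-derived spacers.

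Negative variants will be scored as having no detectable joining, and will advance only if wild type gives verified junctions on the same cut batch.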